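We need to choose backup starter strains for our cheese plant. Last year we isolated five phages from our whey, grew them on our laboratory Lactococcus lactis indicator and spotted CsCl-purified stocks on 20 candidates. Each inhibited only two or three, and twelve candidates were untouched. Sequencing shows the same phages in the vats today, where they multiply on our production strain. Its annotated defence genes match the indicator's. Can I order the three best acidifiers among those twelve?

Hold the order until you have challenged the candidates with phages grown on the production strain, since those are what a backup will meet. The last host can alter a spot-test range severalfold. A phage inhibiting two of twenty candidates could inhibit around fourteen when made by another strain.

Unchanged sequences, CsCl purification and matching restriction-modification genes do not exclude this. The hosts may methylate phage DNA differently, changing its protection against restriction without changing its sequence.

1. Grow each plaque-purified phage on both the indicator and the production strain, away from the factory floor. Label the ten stocks by phage and host.
2. Equalise titres and spot them in parallel on all 20 candidates in triplicate. Record clear, turbid and absent zones.
3. Compare each pair using Dice similarity, 2c/(a+b), where a and b are the numbers inhibited and c is the number in common. Low values mean last year's table transfers poorly. Compare phage genotypes only within one host.
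4. If a phage cannot be retested in time, estimate its shift from the others. Until you have any pairs, budget for outcomes from keeping all twelve candidates to losing most of them. Those lacking the receptors should stay resistant.
5. Where pairs disagree, repeat with gradient-purified stocks and sequence both. This checks for bacteriocins, mutations and host prophages.
6. Plate dilutions, because clearing alone does not prove multiplication. Divide the titre on each candidate by the titre on the indicator to obtain efficiency of plating.
7. Regrow each stock on the opposite host. A pattern that follows the latest host is non-genetic. Compare native DNA modifications before blaming methylation.

Then buy the best acidifiers among the candidates that resist both sets. Evidence for shifts this large rests on concentrated spots with few hosts, so your own plating results should decide the purchase.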